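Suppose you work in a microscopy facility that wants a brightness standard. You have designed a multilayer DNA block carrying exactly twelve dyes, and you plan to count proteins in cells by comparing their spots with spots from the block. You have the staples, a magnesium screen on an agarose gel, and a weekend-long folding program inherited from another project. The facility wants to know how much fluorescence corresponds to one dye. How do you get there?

You will divide spot brightness by twelve, so everything depends on each spot being one complete block. Two blocks stuck together carry twenty-four dyes. Let enough of those into your average and you will undercount every protein complex.

That is why I would question the weekend program. It feels cautious, but even a multilayer object can fold in one to four hours, within a few degrees, sometimes above 60 °C. For the rest of the weekend, finished blocks sit warm together, and that seems to be when they associate.

So watch them fold. Free staples scatter little light, whereas a scaffold roughly doubles its mass by binding them. Expect the signal to rise something like two- or threefold. Put your ordinary mixture, say 10 nM scaffold and 100 nM staples, in a temperature-controlled fluorometer. Set both wavelengths near 350 nm and correct any monochromator offset. A scattering instrument that records static intensity also works, with about 20 µL.

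Denature at 65–67 °C, and be wary of early spikes, which may be bubbles. Now go down one degree at a time, recording for about half an hour at each. The steps with big rises are your window. Don't hurry, because fast cooling drags the apparent window downward, and don't substitute melting, which happens higher.

Next, read off the time to plateau. Fast steps get 10–30 minutes, and steps still climbing get about an hour. Your program is 15 minutes at 67 °C, then the window, then straight down to 4 °C. Leave off the slow tail.

Clumps scatter too, so examine the leading band, slower bands and wells on a gel, and image the extracted monomers. If they are incomplete, revisit the window and dwells. If multimers dominate, trim warm time below the window. This advice rests on qualitative experience with few designs, and yours could need longer. Once the monomers look right, measure their brightness and divide by twelve.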